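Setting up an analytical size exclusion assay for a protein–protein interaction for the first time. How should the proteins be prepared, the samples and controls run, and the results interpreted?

Run each protein alone and then the mixture, keeping concentrations, injection volume and buffer identical, and look for both proteins moving together into an earlier peak.

Purify each by gel filtration first, ideally into the assay buffer, such as 20 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP, plus any required cofactors. Keep distinct oligomer peaks as separate pools. Remove GST tags, which dimerise, and measure concentrations by A280. Superdex 200 Increase suits most complexes, with Superdex 75 better below about 70 kDa and Superose 6 above about 500 kDa. A 3.2/300 column takes 25–50 µL at around 0.05 mL/min, while a 10/300 takes 100–250 µL at 0.5 mL/min.

Equilibrate with two column volumes of filtered, degassed buffer and run standards once. Start with 10–20 µM of each protein, since samples dilute roughly tenfold on the column. Incubate for 30 minutes on ice, then spin for 10 minutes at top speed in a cold microfuge. Rinse the loop between injections, collect identical fractions from every run, and compare them by SDS-PAGE. Record 214 or 230 nm as well if either protein lacks tryptophan. A non-binding mutant is the best specificity control.

Overlay the mixture with the sum of the two individual traces. Binding gives an earlier peak containing both proteins, with less of the free forms. A small partner may barely shift a large one, so look for its band moving on the gel. Material in the void is usually aggregate, and a smear between peaks suggests dissociation during the run. Repeating at 1:2 and 2:1 shows when excess partner appears, which hints at stoichiometry, but use SEC-MALS for mass because elution also depends on shape.

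No shift does not rule out binding, as complexes with dissociation constants above a few micromolar often separate. Try 50–100 µM protein, 75–100 mM salt and a cold run. With self-associating or membrane-binding proteins, also try any larger oligomer pool or added lipid micelles, with matching single-protein controls, since a stable complex occasionally depends on these. If that fails, move to an equilibrium method such as ITC or fluorescence polarisation, which will also give you an affinity.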